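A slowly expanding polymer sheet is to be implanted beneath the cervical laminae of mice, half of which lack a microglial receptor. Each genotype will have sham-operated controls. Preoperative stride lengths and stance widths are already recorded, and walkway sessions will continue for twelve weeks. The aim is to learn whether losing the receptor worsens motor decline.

A footprint reflects both what a mouse can do and what it will tolerate. Schematically:

Stride shortening = loss from weakness + loss from guarding.

Stance widens for the same two reasons. If deletion reduces weakness but adds enough pain, the stronger genotype walks worse. Two unknowns require additional measurements.

To track sensitivity, test everyone at baseline and fortnightly. After an hour's acclimatization, count withdrawals to ten touches per paw with a 0.4 g von Frey filament. Also average three tail flick latencies, since thermal changes can come first.

To isolate capacity, unload the paws. At week twelve, film swimming at 25–30°C and divide distance by time for continuous swims clear of the walls.

Corroborate this with rotarod, withheld until then in case exercise alters progression. Train slowly for 30 minutes on each of five days, then average three trials at 3.5–35 rpm, capped at 500 seconds.

Rank genotypes on both tasks against their shams. Poorer gait with better performance and hypersensitivity suggests guarding, whereas poorer results throughout support weakness. The guarding interpretation rests on sparse evidence, so test it by recording gait under non-sedating analgesia.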